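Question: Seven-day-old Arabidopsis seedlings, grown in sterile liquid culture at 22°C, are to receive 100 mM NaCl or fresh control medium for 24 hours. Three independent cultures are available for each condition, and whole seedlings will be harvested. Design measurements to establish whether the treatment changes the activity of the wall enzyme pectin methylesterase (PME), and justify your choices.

Model answer: Microbes also make PME, but sterile culture excludes them as a source. More important is that the treatment alters the fluid bathing the enzyme, and isolating a protein discards that fluid. Total activity depends on both the number of enzyme molecules and the rate of each. Isolation can preserve the number while resetting the rate.

Here, moving PME from salted and unsalted walls into a common gel removes the ionic contrast, giving similar halos and a false negative. Salt is thought to raise the rate of existing PME, so three separate measurements are needed.

To test direct activation, extract with 500 mM KCl, which avoids exposing controls to NaCl. Divide each extract between pectin gels supplemented with water or 100 mM NaCl, loading 5 µg protein in equal volumes alongside boiled controls. Incubate overnight at 37°C and stain with ruthenium red. Halos should be larger with salt.

To test extractable activity, compare treated and control extracts on unsupplemented gel, where little difference is expected.

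To test for change in the plant, boil alcohol-insoluble wall residue in water, spot 5 µg sugar on nitrocellulose, and probe with 2F4, backed by LM18 or JIM5. Treated seedlings should show more de-esterified pectin.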